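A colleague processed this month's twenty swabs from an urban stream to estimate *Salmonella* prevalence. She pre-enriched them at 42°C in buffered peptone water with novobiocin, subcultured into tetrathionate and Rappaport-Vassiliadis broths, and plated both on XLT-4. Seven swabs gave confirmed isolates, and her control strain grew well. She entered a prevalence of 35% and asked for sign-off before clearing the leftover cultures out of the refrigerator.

Streak the thirteen negative swabs' pre-enrichments straight onto XLT-4 before anything is discarded. Both selective broths can come up empty while the culture that seeded them still contains recoverable *Salmonella*, so 35% may be too low. Stress from life in water is a possible but untested cause, and a healthy control strain would not reveal such losses.

Working at BSL-2, incubate the new plates at 37°C and examine them at 24 and 48 hours. Purify up to three suspect colonies per sample and confirm by PCR or agglutination. Add each newly confirmed swab to the seven, then divide by twenty. Only swabs that also fail on this plate should be entered as "not detected."

From next month, she should streak every pre-enrichment on transfer day to avoid losses in storage, and log each route separately. The broths should stay, since direct plating has not been shown to replace them. Its benefit is not well established across laboratories, and her log will show how much it adds here. Earlier broth-only months should be marked as not directly comparable.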